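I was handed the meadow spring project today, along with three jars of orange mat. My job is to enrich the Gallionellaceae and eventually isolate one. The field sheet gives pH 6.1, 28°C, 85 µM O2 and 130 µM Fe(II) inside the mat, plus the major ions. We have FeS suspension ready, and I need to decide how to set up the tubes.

Normally I would pour semisolid medium over FeS, but its growth band would have far less oxygen and iron than this mat. Switching to liquid alone lets cells sink with their oxides onto nearly anoxic FeS. So I will set a slanted FeS plug on a plain agarose base, leaving a bare shelf beside it for cells to land on. I will cover both with liquid matching the spring's major ions, starting with air above. Then I will measure O2 and Fe(II) at the shelf in blanks, adjusting plug size or liquid depth toward field values.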